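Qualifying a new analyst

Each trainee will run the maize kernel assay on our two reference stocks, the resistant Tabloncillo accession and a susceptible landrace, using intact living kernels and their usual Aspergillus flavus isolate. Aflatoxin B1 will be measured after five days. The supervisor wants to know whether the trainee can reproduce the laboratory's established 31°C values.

1. Incubate at 31°C as usual, because the reference values belong to that temperature. Adding 35°C matters when choosing maize for hot regions, since this accession can lose its toxin resistance there while spores stay few. This exercise only assesses the analyst.
2. Use three 10 g flasks per stock, at 25% moisture and about 350,000 spores per gram, so the results are comparable.
3. Measure the toxin, expecting Tabloncillo to be low and the susceptible stock high. If both fall within the laboratory's accepted ranges, sign the trainee off.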